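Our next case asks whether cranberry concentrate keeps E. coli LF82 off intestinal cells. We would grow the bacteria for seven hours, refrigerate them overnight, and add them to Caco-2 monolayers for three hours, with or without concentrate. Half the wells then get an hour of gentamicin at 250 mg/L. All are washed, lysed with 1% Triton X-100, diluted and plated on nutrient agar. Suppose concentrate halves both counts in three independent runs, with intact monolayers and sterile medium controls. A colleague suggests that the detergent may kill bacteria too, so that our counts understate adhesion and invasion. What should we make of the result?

A colony records a bacterium that stayed through washing and survived lysis and, where used, gentamicin. Detergent killing would therefore lower counts, but the outer membrane of E. coli makes it tolerant of brief exposure to 1% Triton. Overnight chilling is followed by three hours of warm recovery, and any fractional loss shared by both arms cancels in the comparison. To mimic this result, concentrate would have to sensitize half the bacteria to Triton even after washing, including those sheltered inside cells, which is unlikely.

If concentrate had no effect on attachment, counts should match unless it reduced the host cells or bacteria available. Intact monolayers argue against the former. Slower bacterial growth could contribute, since one lost doubling would suffice, although cranberry's antibacterial action is much weaker once its acidity is buffered. Plating the three-hour supernatant would settle that point of mechanism.

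The result supports about 50% fewer cell-associated and intracellular LF82 with concentrate, and the detergent is no reason to discount it or change the lysis. Because both counts fall equally, invasion per associated bacterium is unchanged. The likeliest reading is reduced attachment, with fewer bacteria entering as a consequence.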